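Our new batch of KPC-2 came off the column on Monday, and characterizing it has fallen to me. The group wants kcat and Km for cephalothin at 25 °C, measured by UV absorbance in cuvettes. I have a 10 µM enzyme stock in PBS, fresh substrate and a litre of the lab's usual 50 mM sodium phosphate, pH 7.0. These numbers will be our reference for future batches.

Before pipetting, I should ask whether anything else in the cuvette binds the enzyme. Phosphate does, probably in the pocket meant for the substrate's carboxylate, and competes with a Ki near 7 mM. That bottle predicts a Km inflated by 1 + 50/7, roughly eightfold. I would get a lovely hyperbola and a reasonable kcat, and never notice. Later IC50 values would also come out several times too high.

So I will make 500 mL of something better: 1.19 g HEPES free acid, 4.38 g NaCl and 50 mg BSA, brought to pH 7.0 with NaOH at 25 °C. Diluting my stock a thousandfold in this leaves about 0.01 mM phosphate, comfortably under the 0.5 mM limit.

That recipe is only 10 mM HEPES, deliberately, because more can raise Km as well. To check it, I will collect replicate curves at 10, 25, 50 and 100 mM, adding NaCl to equalize I = ½Σcz², counterions included. If Km climbs while kcat holds, the buffer is competing. Our reference values will carry the full buffer composition beside them.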